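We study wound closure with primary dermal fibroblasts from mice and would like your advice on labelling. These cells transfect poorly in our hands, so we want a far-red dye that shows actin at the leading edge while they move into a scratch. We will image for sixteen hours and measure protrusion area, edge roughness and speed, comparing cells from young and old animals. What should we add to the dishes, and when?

A dye that binds actin tightly can stabilise it and reshape the living edge you are measuring. SiR-actin can make HeLa cells bleb and form aggregates within six hours at 100 nM, and verapamil can hasten the blebbing. Choose the more weakly binding SiR-XActin at 0.5–1 µM, added two hours before imaging, without verapamil. Rinse away scratch debris beforehand, then keep the probe in throughout. Effects vary by cell type and the evidence is the developers' own, so first compare shape and speed with solvent-only fibroblasts in transmitted light over eighteen hours.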